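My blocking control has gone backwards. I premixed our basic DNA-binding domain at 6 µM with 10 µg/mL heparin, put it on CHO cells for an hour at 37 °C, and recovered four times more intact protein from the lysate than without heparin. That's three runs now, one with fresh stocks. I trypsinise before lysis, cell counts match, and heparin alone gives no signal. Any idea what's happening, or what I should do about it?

Most likely you've made protein-heparin aggregates that the cells are endocytosing. At about 15 kDa per chain, 10 µg/mL heparin is only 0.7 µM, so you have roughly nine proteins per chain, probably more than a chain can bind. At that ratio heparin can bridge a basic protein into large particles, and trypsin won't remove those already inside. Low doses can also inhibit, so the ratio alone doesn't predict the direction, but excess heparin should block.

The quickest check needs no cells. Make the protein up with and without heparin in your usual medium, leave it for an hour at 37 °C, spin at 16,000 g for ten minutes, and run equivalent amounts of pellet and supernatant on a gel. Protein that pellets only with heparin would confirm aggregation, although small complexes can stay in the supernatant. Dynamic light scattering on unspun mixtures can catch those too.

Then titrate heparin on cells at 0, 10, 30, 100, 300 and 1,000 µg/mL. I'd expect a peak followed by a fall below your no-heparin value, and I'd use a dose well down that slope as the control. Add the protein to the diluted heparin with mixing, since combining concentrated stocks encourages precipitation. Dropping to 1 or 2 µM protein will also help if you can still detect it.

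Also compare 0 and 10 µg/mL on ice. If aggregates are being endocytosed, the boost should give way to inhibition. Short heparin fragments (20 sugars or fewer) that don't aggregate your protein should give no boost even at 37 °C.

The other possibility is that heparin protects the domain from proteolysis, either by your trypsin or inside the cells. Trypsinise both mixtures in a tube under your harvest conditions and compare the intact band. An increase that persists on ice points to material stuck outside. In that case, give three cold 1 mg/mL heparin washes, rinse well with PBS, trypsinise, and wash the cells into a fresh tube before lysis. If the increase needs warmth and you find no aggregates, follow the band for a few hours after washout to look for slower degradation.

The boost doesn't rule out heparan sulfate dependence. If heparin stays awkward, compare CHO-K1 with glycosaminoglycan-deficient pgsA-745 cells, or pretreat with heparinase III. Both test the need for surface sugars without putting a polyanion in with your protein.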